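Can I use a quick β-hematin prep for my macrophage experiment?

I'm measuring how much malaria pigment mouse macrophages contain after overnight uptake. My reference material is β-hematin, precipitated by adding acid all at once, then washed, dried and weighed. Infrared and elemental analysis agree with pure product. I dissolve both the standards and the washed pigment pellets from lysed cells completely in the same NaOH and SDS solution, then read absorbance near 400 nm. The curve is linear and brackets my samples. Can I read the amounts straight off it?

Yes, use the curve as you normally would.

Fast precipitation causes trouble when intact crystals are dosed by weight to stimulate cells. It tends to produce clusters of nanocrystals, which provoke mouse macrophages more than the same weight of parasite-sized synthetic crystals. People doing that experiment need to verify size and compare with natural pigment, whose activity could differ in either direction.

Your reference powder is completely dissolved before it is measured, and it never stimulates a cell. Alkali breaks down both natural and synthetic crystals into soluble heme, so their former dimensions have no bearing on the absorbance. What you need from the powder is a known amount of heme, and weighing a dry, pure product provides that.

Subtract the reagent blank, fit absorbance against concentration, and interpolate each sample. Multiply by the extract volume and any dilution factor, subtract the background from cells given no pigment, and divide by cell number. Report the answer as heme equivalents per million cells. There is no reason to make a new batch.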